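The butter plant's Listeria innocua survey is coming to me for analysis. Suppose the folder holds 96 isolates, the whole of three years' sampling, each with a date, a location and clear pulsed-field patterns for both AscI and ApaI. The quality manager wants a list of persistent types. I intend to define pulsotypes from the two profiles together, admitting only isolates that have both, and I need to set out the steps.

My first concern with any admission rule is whom it leaves out. Some dairy L. innocua give good AscI patterns but no usable ApaI pattern, including abundant types that recur for years. When they are present, insisting on two profiles removes them and makes persistence look shorter and rarer than it is. That would call for fresh plugs digested beside a control before I considered typing by AscI.

Here, all 96 isolates have clear patterns with both enzymes, and they are the whole survey, so nothing was filtered out before reaching me. My rule excludes no isolate. There is no failure to investigate, and dropping ApaI would only throw away information. I can work in the usual way.

1. I will match each pair of patterns to its isolate, date and location, and normalise the gel images against their size standards.

2. I will cluster each enzyme's patterns by Dice similarity and UPGMA with 1.5% position tolerance, checking the proposed matches by eye.

3. I will give two isolates the same pulsotype only when they are indistinguishable with both enzymes. A shared AscI pattern with different ApaI patterns will count as two pulsotypes.

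4. For each pulsotype, I will list the number of isolates, the locations, and the first and last sampling dates.

5. I will call a type persistent if it recurs in the plant over at least six months. That is one workable definition, so I will state it and show the actual spans.

6. I will explain to the manager that repeated introduction also produces recurrence, so a long span does not by itself locate a niche inside the plant.

If the groups need further support, multilocus sequence typing can supply it, although it distinguishes fewer types than AscI. I will build the persistence list from two-enzyme pulsotypes, using all 96 isolates.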